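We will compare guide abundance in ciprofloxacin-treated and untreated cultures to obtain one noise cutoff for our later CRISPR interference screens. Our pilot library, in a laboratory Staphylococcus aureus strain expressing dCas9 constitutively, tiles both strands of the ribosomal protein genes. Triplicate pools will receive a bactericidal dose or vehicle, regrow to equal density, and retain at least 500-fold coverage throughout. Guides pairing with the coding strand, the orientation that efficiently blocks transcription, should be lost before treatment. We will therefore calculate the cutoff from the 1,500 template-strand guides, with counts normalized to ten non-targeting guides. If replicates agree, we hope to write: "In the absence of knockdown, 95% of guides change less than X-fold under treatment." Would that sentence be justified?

Your 500-fold coverage, maintained through killing, should keep sampling noise modest, and triplicates will show how reproducible the changes are. Ten non-targeting guides make a small reference, although error there would mainly shift all the values together.

The sentence also requires that the 1,500 guides cause no knockdown. Template-strand guides usually block elongation much less efficiently, but they can still repress partially, and near a promoter dCas9 can interfere in either orientation. Your targets are ribosomal protein genes, where even modest repression can slow growth. Losing the coding-strand guides before treatment would remove the severe defects while leaving mild ones in the pool.

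Would those mild defects cancel in the comparison with vehicle? You cannot count on it, because ciprofloxacin killing depends on growth and protein synthesis, so slower cells may survive better. Treated cultures also need more doublings to reach the same final density, which gives slow growers longer to fall behind. These effects act in opposite directions, but nothing makes them balance for each guide. Both would recur across replicates, so agreement would not show that the changes are noise, and normalizing to non-targeting guides would leave them intact.

Your X could therefore include real effects of ribosomal knockdown on drug response. The likely consequence is an inflated cutoff that hides modest hits in later screens. The size of that inflation is unknown, and ten non-targeting guides are too few to establish a 95% range against which to check it.

So the sentence would not be justified by this design. Add several hundred non-targeting guides, chosen to avoid seed matches beside PAM sites as far as possible, and run them through the same treatment and regrowth. Use those for both normalization and the cutoff, and report that "95% of non-targeting guides changed less than X-fold under these conditions."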